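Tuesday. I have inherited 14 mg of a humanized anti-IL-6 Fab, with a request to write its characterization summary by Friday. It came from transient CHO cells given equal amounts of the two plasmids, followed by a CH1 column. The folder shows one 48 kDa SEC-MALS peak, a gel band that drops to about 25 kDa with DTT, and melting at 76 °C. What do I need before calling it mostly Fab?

I should get non-reduced intact LC-MS first, comparing it with calculated Fd–light, Fd–Fd and light–light masses, less 2 Da per disulfide and adjusted for modifications. Some humanized Fd (VH-CH1) chains slip past BiP retention and leave the cell as stable, disulfide-linked pairs, even with light chain around. Such a pair would give me this same capture, size, gel and melt, so my four agreeing results cannot tell me which species predominates. Until pairing is measured, I will write "consistent with Fab, Fd homodimer or a mixture."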